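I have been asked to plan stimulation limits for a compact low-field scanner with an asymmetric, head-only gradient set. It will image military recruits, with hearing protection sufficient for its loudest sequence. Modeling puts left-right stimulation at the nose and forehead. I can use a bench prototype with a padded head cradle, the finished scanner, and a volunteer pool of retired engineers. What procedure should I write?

Everyone will ask about noise, but the hearing protection settles that. What bothers me is that the convenient test differs from real use in both who lies there and where. If a response depends steeply on such things, a stand-in can give a very repeatable answer that belongs only to the stand-in.

My retirees will probably tolerate more than the recruits. The cradle won't tell me head depth, and with shoulders limiting entry, I would expect heads to sit too far out. I could end up approving waveforms that sting the recruits' faces.

I can't borrow numbers for this machine. Still, in a related asymmetric coil, the facial left-right threshold rises roughly 20 mT/m for each centimeter footward, and steeply with age. It can be much lower in the scanner than bench and model agree on, while the other axes look tolerably close.

So I'll measure left-right first in the finished scanner, on 20–30 people of the recruits' ages, fully inserted in the imaging RF coil. Localizers will give me the glabella's distance from isocenter. Repeats at 2 and 4 cm out should show whether we share that sensitivity, and I'll set limits from the deepest position.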